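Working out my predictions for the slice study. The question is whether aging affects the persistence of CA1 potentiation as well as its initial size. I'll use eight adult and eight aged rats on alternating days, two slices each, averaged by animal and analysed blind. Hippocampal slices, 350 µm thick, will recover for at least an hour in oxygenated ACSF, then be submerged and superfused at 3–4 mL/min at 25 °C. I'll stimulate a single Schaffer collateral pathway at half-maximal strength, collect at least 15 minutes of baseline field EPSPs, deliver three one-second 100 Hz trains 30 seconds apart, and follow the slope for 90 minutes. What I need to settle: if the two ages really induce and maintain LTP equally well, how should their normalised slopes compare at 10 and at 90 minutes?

Equal induction and maintenance should give overlapping normalised curves, since dividing by each slice's baseline removes differences in absolute response size. As rough estimates, both ages might reach 150–180% at 10 minutes and settle at 130–160% by 90.

Could rundown pull them apart? With one pathway I have no independent monitor of stability, but drift shared by both ages would lower both curves together. A false gap needs aged slices to deteriorate selectively, by something like 10–20% over the recording. That is unlikely in recovered 350 µm slices, superfused quickly at 25 °C, where oxygen demand is modest and 90 minutes is a routine duration. Marked drift should also be visible in the baseline, and alternating days spreads preparation differences across both groups.

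The straightforward prediction holds. The ages should match within sampling error at both 10 and 90 minutes, retaining a similar fraction of their early potentiation, with no age effect or age-by-time interaction across the eight animals per group.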